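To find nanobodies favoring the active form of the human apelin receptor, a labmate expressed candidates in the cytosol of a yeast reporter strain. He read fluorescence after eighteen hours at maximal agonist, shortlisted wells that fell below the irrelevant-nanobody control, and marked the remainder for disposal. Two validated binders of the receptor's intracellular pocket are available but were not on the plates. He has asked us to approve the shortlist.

Keep every clone until the validated binders have shown which way the signal moves. Express them in the screening format, titrate agonist, and calculate background-subtracted ratios to the irrelevant control at zero and maximal agonist.

His shortlist assumes that occupying the G protein pocket must lower output. However, below saturation, output fold change approximates surface receptor fold change times the fraction of signaling retained per receptor. A stabilizer that improves poor trafficking can therefore brighten cells, sometimes more than tenfold, although other pairs do inhibit.

If the benchmarks inhibit, his shortlist stands. If they enhance, he should pick bright wells, retest without agonist, and drop those above control baseline. After retransformation, he should require reproducibly higher maximal output, starting at about twofold, with basal output unchanged. Either shortlist needs an unrelated-receptor control and an agonist-affinity shift.

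Chaperoning is an inference from few clones at one receptor. He can check it by measuring surface receptor with and without each nanobody and seeing whether the gains track signaling.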